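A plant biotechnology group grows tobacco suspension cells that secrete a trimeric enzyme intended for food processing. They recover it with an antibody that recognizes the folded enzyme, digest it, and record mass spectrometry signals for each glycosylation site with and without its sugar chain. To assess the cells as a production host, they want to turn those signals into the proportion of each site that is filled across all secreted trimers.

Start with the signals. If G is the glycosylated peptide signal and N the unglycosylated signal, G / (G + N) estimates occupancy among the molecules digested.

Those molecules first had to bind the antibody. Suppose it captures a fraction f of trimers, with occupancy B at a given site, and leaves the rest, with occupancy U. Overall occupancy T is then

T = f × B + (1 − f) × U.

Subtracting this from the measured value gives the error:

B − T = (1 − f) × (B − U).

The error vanishes only if capture is complete or both fractions have equal occupancy. A conformation- or glycan-dependent antibody guarantees neither. Distance from the epitope appears nowhere in the equation, because whole molecules are selected. Replicate number is also absent, so repetition cannot help. If half the trimers bind and the fractions differ by 40 percentage points, the error is 20 points. Inflation of that order or more can occur, possibly because missing glycans accompany folding defects.

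Estimating T therefore requires capture that does not rely on folding or glycans:

1. Express tagged enzyme in at least two independent productions, splitting each between antibody and tag purification.
2. Since the tag also recovers monomers and dimers, isolate its trimer peak by size exclusion. Confirm size on a native gel, without assuming native folding.
3. Measure G / (G + N) identically in both portions. Compare route differences with production variation site by site, as averaging dilutes local errors.
4. Report the tag value as T and the antibody value as B, naming each route. B is the relevant number if the antibody eluate is the intended product.
5. To check the balance, measure U from flow-through trimers and f from the share of trimer captured.

Evidence for generalizing the bias is slight, and a glycan that obstructs binding could make B − U negative. With B alone, apply no fixed correction and warn that overall vacancy may be much higher. Even T excludes enzyme degraded before secretion.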